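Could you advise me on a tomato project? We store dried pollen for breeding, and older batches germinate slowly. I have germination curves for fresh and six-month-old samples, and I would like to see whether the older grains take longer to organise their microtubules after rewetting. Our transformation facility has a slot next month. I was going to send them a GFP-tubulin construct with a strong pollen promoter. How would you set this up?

A microtubule shows up in a live image only when the label along it outshines the background. In Arabidopsis grains, tagged tubulins generally fail to give that contrast, even when pollen isoforms are expressed from native promoters in their own mutants. Strong promoters are unlikely to help, and EB1 fusions fail too. If tomato behaves similarly, your fresh and stored grains would both look featureless.

I would give the slot to LAT52::mCherry-MBD, which puts mCherry on the N-terminus of the MAP4 microtubule-binding domain. It labels Arabidopsis grains as well as tubes. Reports from different groups are mixed, though, and you must retest it in tomato.

Keep moderate expressers with filaments in freshly hydrated grains and in tubes, and make them homozygous. Stain untransformed pollen with anti-β-tubulin at both stages, and drop any line that looks more bundled. Check germination, growth rate and seed set too, although healthy growth alone cannot prove that microtubules are normal.

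Then film fresh and stored pollen from the same line. Begin dry, add medium containing 0.5% agarose, and time the first filaments.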